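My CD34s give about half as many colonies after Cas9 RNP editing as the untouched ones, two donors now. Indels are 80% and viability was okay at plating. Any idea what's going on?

My best bet is the p53 response to Cas9 cutting, with some electroporation damage on top. Cells can look viable at plating, then arrest or die.

Next time, compare untouched cells, pulse only, non-targeting RNP, an AAVS1 guide and your guide. Plate equal live counts at 24 hours.

If both cutting guides reduce colonies, titrate down the RNP or try transient p53 inhibition with GSE56 mRNA. If the pulse alone does it, use a gentler program and minimize time in buffer. A drop starting with non-targeting RNP suggests reagent toxicity, so replace any in vitro transcribed guide with synthetic.

If only your guide hurts, suspect gene loss or off-target cutting, and try a second guide with high-fidelity Cas9. Genotype about 30 existing colonies too, since depleted frameshifts suggest progenitors need your gene.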